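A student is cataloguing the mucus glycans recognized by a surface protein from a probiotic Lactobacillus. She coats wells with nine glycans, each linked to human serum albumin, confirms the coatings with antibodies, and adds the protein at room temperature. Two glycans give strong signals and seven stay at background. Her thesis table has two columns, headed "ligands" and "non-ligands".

**Question 1. Do the seven belong under "non-ligands"?**

Not yet, because they are unresolved. Changing the carrier can change spacing, linkage and adsorption enough to reveal binding. An antibody's success does not establish that her protein can use the same presentation. Direct evidence for such misses is sparse, and neither carrier is known to be generally better.

**Question 2. What should she run next?**

Above all, she should test all nine on polyacrylamide alongside albumin. She coats each at about 10 µg/ml, verifies coating, titrates the protein and subtracts the corresponding bare carrier. She repeats this at 4°C to catch weak interactions. She also tests natural presentation, using glycosyltransferase-transfected cells beside empty-vector controls, and checks hits by competition with soluble conjugate.

**Question 3. How should she fill in the table?**

A reproducible, specific signal on either carrier counts as binding, with carrier and temperature stated. Conflicting results appear separately, without averaging. "No detectable binding" requires failure in all four conditions with working controls. A negative that the cells contradict, or one available on just one carrier, stays unresolved.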